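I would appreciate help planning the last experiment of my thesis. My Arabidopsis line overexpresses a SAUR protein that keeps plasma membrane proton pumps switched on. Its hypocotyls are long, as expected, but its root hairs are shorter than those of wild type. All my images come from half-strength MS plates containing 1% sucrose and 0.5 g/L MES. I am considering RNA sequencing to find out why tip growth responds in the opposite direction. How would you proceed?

Before sequencing, find out whether the short hairs persist with stronger buffering. Your plates contain about 2.5 mM MES, which roots with activated pumps can overwhelm. The surrounding agar turns acidic, and hairs can stop early despite a fast start. Stronger buffer can turn that apparent deficit into an advantage. This is known from only a few activating alleles of one pump, so your SAUR line needs its own test.

1. Make medium with 10 mM MES. Per litre, dissolve 2.165 g MS salts, 10 g sucrose and 2.13 g MES monohydrate, allowing for any MES in your salt mix. Adjust to pH 5.7 with KOH, make up to volume, add 8 g agar and autoclave.
2. Prepare your usual medium at the same time. Consider matching potassium, because the stronger buffer takes extra KOH and activated lines tolerate high potassium poorly.
3. Sow both genotypes on both media. Grow wild type across pH 5.7 to 5.0 as well, to learn how much shortening acid causes by itself.
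4. Photograph all groups at one age between 2.5 and 3.5 days. Measure several hundred hairs in each, with seedlings or plates as the replicates.
5. If you can, film about ten hairs per genotype for eight to ten hours to distinguish slow growth from early arrest.
6. Calculate overexpressor minus wild-type length on each medium and fit a model containing genotype, buffer and their interaction. The interaction is the key test.
7. Confirm acid release by moving spare seedlings onto 0.006% bromocresol purple plates at pH 6.5, keeping these weakly buffered. They turn yellow near pH 5.2. If roots also acidify your 10 mM medium, try more MES while watching that wild type remains healthy.

If the deficit disappears or reverses, medium acidification is the likely explanation, and sequencing from standard plates would partly capture a response to acidic agar. Whether acidity acts directly or through nutrient uptake would remain open.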